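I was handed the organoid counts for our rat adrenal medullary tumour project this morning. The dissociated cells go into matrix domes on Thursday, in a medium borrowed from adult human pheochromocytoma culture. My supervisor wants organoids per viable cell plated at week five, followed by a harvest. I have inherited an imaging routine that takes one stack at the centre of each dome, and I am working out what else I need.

That stack assumes the cells stay put. In the human cultures, organoids can arise beyond the matrix after about a fortnight, while an internal network shrinks into a dense mass. I could count that mass and overlook the organoids. The human evidence is thin and rats may differ, so I will check with wall-to-wall scans at plating and every week. I will record structures by location, exclude dense masses from yield and examine withdrawn medium. When harvesting, I will collect the medium and floor rinse first, keeping any mass apart.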